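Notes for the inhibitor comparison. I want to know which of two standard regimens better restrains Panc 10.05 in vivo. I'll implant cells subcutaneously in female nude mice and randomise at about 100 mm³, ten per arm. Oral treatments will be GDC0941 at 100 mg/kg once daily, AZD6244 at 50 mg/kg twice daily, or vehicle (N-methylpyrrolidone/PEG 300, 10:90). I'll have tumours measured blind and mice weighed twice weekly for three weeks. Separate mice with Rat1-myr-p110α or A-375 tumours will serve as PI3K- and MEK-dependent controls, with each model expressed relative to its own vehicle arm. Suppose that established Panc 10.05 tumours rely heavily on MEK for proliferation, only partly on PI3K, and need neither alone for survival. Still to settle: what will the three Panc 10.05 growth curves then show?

The ranking depends on whether each regimen suppresses its pathway for enough of the day. A 25 g mouse receives about 2.5 mg of GDC0941 daily or 1.25 mg of AZD6244 per dose. These doses should give micromolar peak plasma concentrations, sufficient for substantial target inhibition. With half-lives of roughly a few hours, signalling can partly recover between doses, particularly over the 24-hour GDC0941 interval. That permits some residual growth, but it is part of the regimens being compared and would tend to reinforce the expected order.

Poor absorption could masquerade as insensitivity, but reversing the ranking would require a large, selective loss of AZD6244 exposure. A 100 mm³ subcutaneous tumour is only about 0.4% of body weight and leaves the pancreas, bile duct and gut untouched. There is little reason for these mice to absorb drug differently from those bearing the control tumours, whose responses will check that each regimen is active.

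The vehicle curve should therefore rise most steeply, the GDC0941 curve should rise more slowly, and the AZD6244 curve should be lowest, showing slow growth or near stasis. As a rough illustration, if vehicle tumours double twice to reach 400 mm³, a 30% reduction in growth rate gives about 260 mm³ and an 85% reduction about 120 mm³. Since neither pathway alone is needed for survival, marked sustained regression is not expected. AZD6244 should be the better regimen for restraining Panc 10.05 over these three weeks.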